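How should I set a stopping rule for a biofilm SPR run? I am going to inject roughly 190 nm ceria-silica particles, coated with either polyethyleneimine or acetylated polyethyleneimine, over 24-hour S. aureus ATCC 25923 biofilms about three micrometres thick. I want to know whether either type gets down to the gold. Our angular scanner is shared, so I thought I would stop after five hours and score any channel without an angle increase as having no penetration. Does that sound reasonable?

That rule would fail both coatings. Expect the angle to drop for about eight hours whichever you inject, probably because the base of the biofilm changes structure. Only later do the cationic particles take it about 2° above baseline, while the near-neutral acetylated ones just return to baseline.

For an early answer, watch how high the bottom of the dip sits. With cationic particles, this minimum reflectivity increases even as the angle drops, eventually by roughly 0.3. With acetylated particles it holds steady.

Here is how to run it:

1. Save complete angular curves while the biofilms grow, and include a channel that will get no particles.
2. Once the signals settle, inject at 100 μg/mL. A flow of 50 μL/min at 37°C works.
3. Fit the position θ and minimum reflectivity R of each dip. Do not stretch the curves to a common depth.
4. With t₀ as the injection time, work out ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Deduct the untreated channel's changes, because growth affects both numbers.
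5. Inspect ΔR at five hours, but keep scanning for 24–48 hours.

Don't lean on the waveguide peak, which is faint and can disappear as the total internal reflection edge rounds, something that happens without particles too. Also, flat reflectivity does not mean that nothing entered the film, since you sense only its bottom 300–400 nm.

The rise is likely due to particles scattering or absorbing light in that zone, though restructuring is another possible cause. To say they arrive within hours, first run cationic, anionic and particle-free channels together and image them hydrated at 3–4 hours. Calibrate particle brightness, as capped amines may take up less amine-reactive dye.

For your question, reserve two days after injection. Score a sustained reflectivity rise as strong interaction, and use a late angle rise above baseline as support for accumulation near the gold.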